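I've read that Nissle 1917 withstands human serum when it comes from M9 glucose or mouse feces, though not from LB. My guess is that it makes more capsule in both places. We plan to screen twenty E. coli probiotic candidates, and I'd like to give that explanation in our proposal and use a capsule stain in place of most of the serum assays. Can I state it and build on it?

No, capsule is only a hypothesis here. You can state that serum kills LB-grown Nissle, that M9-grown Nissle multiplies in it, and that uncultured cells from mono-colonized mouse feces resist it. The cause is unresolved in both cases and may differ between them, so a stain cannot clear a candidate. Present capsule as an idea to test separately. For the screen, grow all twenty strains for 24 hours in LB and in M9 with 0.5% glucose and 1 mM thiamine, measure serum survival directly, and flag those that survive after either.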